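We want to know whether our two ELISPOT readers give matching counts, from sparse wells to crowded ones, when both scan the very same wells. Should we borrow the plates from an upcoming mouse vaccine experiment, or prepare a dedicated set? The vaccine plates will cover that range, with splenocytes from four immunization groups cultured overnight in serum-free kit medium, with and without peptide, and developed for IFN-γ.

Your cells will receive peptide on top of an undisclosed mixture, and whenever the starting material holds an equivalent of the additive, "nothing added" can read high. A purified DNA-unwinding enzyme, for example, can run without added ATP, probably on nucleotide carried through its preparation.

Kit medium can likewise stimulate one immunization group while the others stay quiet. Anyone interpreting those no-peptide spots as activation in vivo would need to compare the same cells in base RPMI without serum.

That error, though, requires a claim about why the cells secreted, and you are making none. A spot provoked by medium is still an IFN-γ spot, and both instruments see the same membrane. Borrow the vaccine plates, scan them on each reader with its normal settings, and plot the difference between paired counts against their mean.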